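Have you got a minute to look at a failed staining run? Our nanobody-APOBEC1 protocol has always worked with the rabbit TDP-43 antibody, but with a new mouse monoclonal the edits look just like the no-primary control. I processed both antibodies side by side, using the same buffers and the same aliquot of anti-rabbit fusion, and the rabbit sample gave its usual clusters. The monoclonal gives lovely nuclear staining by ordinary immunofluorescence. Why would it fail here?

The anti-rabbit fusion is almost certainly the problem. Anti-rabbit nanobodies generally do not recognise mouse IgG, so your monoclonal can bind TDP-43 perfectly well without recruiting any APOBEC1, leaving exactly the no-primary pattern. Your immunofluorescence would have used an anti-mouse secondary, and the successful rabbit sample shows that the enzyme and buffers are fine.

The cleanest fix is an anti-mouse nanobody-APOBEC1 fusion. Check the monoclonal's isotype first, because many of these nanobodies are subclass specific, and one against IgG1 will not serve for IgG2a or IgG2b. Start with your usual fusion concentration and editing conditions.

The quickest route with your existing fusion is to add an unconjugated rabbit anti-mouse IgG (H+L) as a bridge. After the primary and its washes, incubate with the bridge at about 1:100 to 1:200 for 30 to 60 minutes at room temperature, wash three times, and continue as usual. Use an affinity-purified antibody and include RNase inhibitor, since antibody stocks can carry RNase. The extra layer may raise background or broaden the clusters, so bear that in mind when comparing the two primaries.

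For the next run, include the monoclonal with and without the bridge, the bridge without primary, and your rabbit antibody as the positive control. Editing that requires both the monoclonal and the bridge confirms the diagnosis. Before paying for sequencing, you can check one strong cluster by RT-PCR and Sanger sequencing.

If bridging does not rescue it, stain a spare sample taken through the editing protocol's own fixation and washes, using a fluorescent anti-rabbit secondary to detect the bridge. Absent nuclear signal suggests that the antibodies are not binding under those conditions, so try more primary or fixation closer to your immunofluorescence method. Good signal without editing suggests that the epitope holds the enzyme poorly placed to reach the RNA, in which case I would try another clone or stay with the rabbit antibody.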